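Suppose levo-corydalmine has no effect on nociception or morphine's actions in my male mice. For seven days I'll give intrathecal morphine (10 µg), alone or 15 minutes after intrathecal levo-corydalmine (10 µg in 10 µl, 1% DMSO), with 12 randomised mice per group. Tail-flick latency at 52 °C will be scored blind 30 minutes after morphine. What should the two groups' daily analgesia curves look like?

Let's follow a pretreated mouse through its day. It is restrained, punctured and given 10 µl of fluid, receives morphine 15 minutes later, and is tested 30 minutes after that.

Its cord first meets about 0.1 µl of DMSO, which the morphine-only mouse never sees. Could that alter tolerance? Concentrated DMSO can affect nerve conduction and inflammation, but we start at 1%, dilute it severalfold in cerebrospinal fluid, and let this very permeable solvent disperse into tissue and blood. It is unlikely to accumulate between days or compete with 10 µg of intrathecal morphine.

The mouse also gets an extra puncture. We might expect brief stress analgesia, but that should largely fade in the 45 minutes before testing. The extra fluid has time to redistribute before morphine arrives, and with clean injections any local irritation should be minor.

So we should draw two essentially overlapping curves. Both start at or near maximal analgesia on day 1, decline over the next few days, and approach baseline by about day 7 as tolerance develops. Giving the controls a matching 1% DMSO injection would tidy the comparison, but we would not expect it to change that picture.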